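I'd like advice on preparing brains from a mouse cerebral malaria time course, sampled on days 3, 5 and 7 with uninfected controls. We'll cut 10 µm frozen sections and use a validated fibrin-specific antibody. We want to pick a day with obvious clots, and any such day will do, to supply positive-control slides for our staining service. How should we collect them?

Confusing fibrinogen with fibrin is the usual concern, but your antibody distinguishes them. The other issue is that customary collection involves a flush, and cleanup can remove a distinctive share of the target. In protein work, a spin meant to clear debris can discard most of a crosslinked protein, probably because it has formed large networks.

Here, perfusion probably removes the early, drifting coagula, which is why dating onset requires an unperfused readout. But that loss misleads only if you interpret a blank early section as an absence of clotting. You just need one positive day, and lodged day 7 thrombi survive flushing.

Perfuse with saline and fixative as usual, compare with the uninfected brains, and cut your slides from the most clearly positive group.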